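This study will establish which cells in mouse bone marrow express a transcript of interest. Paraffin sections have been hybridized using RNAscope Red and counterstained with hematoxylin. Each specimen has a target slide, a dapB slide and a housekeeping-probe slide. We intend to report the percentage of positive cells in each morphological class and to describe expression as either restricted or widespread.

Positive calls will be based on fluorescence images of the existing slides. In brightfield, dark, crowded nuclei can conceal red dots in small cells while large, strong expressers remain obvious, making expression appear too restricted. The red precipitate fluoresces without further staining.

Each field will be photographed in brightfield and through a TRITC/Cy3 filter, with identical settings for dapB. We will overlay the pair, outline cells in brightfield and count dots in fluorescence. Dots on shared borders will remain unassigned, and signal that is diffuse or also green will be treated as suspected autofluorescence.

Intensity, size and dot-count thresholds will allow fewer than 1% of dapB cells to pass. "Not detected" will require subthreshold fluorescence and a successful housekeeping control.

Because the evidence for masking is qualitative and these safeguards are unvalidated, we will vary the thresholds modestly and calculate each class's missed fraction: cells positive only in fluorescence divided by all fluorescence-positive cells. Percent positive and signal strength will be reported separately, alongside paired images and controls.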